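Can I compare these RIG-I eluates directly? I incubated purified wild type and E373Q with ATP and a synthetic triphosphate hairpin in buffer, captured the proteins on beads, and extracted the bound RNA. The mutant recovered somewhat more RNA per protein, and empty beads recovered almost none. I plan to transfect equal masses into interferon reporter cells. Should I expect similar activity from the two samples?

Transfect equal masses within the reporter's responsive range, and yes, expect similar activity per nanogram. Subtract the mock-transfection signal and include the input hairpin as a positive control.

RNA recovered by E373Q can be essentially inactive when the pulldown comes from infected cells, apparently because the mutant gets stuck on abundant host RNA and misses viral ligands. Your reaction contains only one RNA, so nothing can take its place. Both eluates contain the same hairpin, and you can read the higher yield as more ligand recovered.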